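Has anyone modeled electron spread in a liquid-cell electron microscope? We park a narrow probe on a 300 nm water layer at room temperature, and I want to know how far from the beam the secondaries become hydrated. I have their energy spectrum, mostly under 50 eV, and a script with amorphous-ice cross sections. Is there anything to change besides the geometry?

Yes, change the elastic input. Ice numbers underdo the deflection in liquid water, even with the appropriate isotropic momentum-transfer interpretation. Your halo would be too wide, mainly from electrons below 20 eV, and turning up the ice values cannot fix the entire spectrum.

Get the liquid mean free paths derived from microjet photoelectron data and ab initio calculations, and apply σ_el = 1/(nλ_el), taking n = 33.4 nm⁻³. You also need their matching angular tables. Invert the cumulative of (dσ/dΩ)sin θ for each deflection and randomize the azimuth uniformly. Don't scatter isotropically with σ_el itself, because the momentum-transfer value, σ_el(1 − ⟨cos θ⟩), is roughly 3–10 times smaller.

Reports from different labs are mixed, so try a plain water box first. It should reproduce both photoinjection distances below 2.5 eV and the roughly 7–8 nm root-mean-square radiolysis separation at 8–14 eV. Then add your spectrum and geometry. If the beam heats the water substantially or makes bubbles, you are outside the conditions this recipe covers.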